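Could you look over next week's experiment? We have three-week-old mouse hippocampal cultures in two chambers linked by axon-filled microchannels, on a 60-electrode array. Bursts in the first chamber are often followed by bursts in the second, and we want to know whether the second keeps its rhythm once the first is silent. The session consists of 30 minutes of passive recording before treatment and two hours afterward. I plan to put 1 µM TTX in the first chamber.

Axons in microchannels need working sodium channels to answer a stimulus, and upstream TTX may reach them despite counterflow. That becomes a problem when you pulse those axons to evoke downstream responses, which calls for upstream CPP and CNQX instead. Your recordings are entirely passive, so nothing requires the connecting axons to stay excitable. Go ahead with TTX.

1. Collect your baseline, and run a sham medium exchange to measure the effect of handling.
2. Add 1 µM TTX to the first chamber, holding the fluid in the second about 2 mm higher so that flow opposes the drug's spread.
3. Leave the first 20 minutes out of the analysis.
4. Verify that the first chamber has stopped spiking.
5. Compare firing rate, burst frequency and burst size in the second chamber against baseline and sham. Treat large and small bursts separately, as pooling can conceal changes.

Downstream spontaneous firing can be expected to hold up over a two-hour session. Devices vary, however, so watch the fluid levels and look for progressive silencing near the channel exits.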